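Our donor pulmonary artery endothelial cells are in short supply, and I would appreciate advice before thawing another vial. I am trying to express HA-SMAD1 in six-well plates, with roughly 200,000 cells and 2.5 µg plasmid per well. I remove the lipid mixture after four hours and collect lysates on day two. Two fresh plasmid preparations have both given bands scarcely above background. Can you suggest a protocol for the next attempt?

Spend the next vial on testing TBK1/IKKε inhibition. Cleaner plasmid is still DNA, and sensing of cytosolic DNA appears to restrict expression in primary endothelium. MRT67307 can lift protein levels around fourfold or a little more in aortic cells, though your donor needs its own check.

**On the day of transfection,** use cultures at 80–90% confluence in supplemented medium. Reduce plasmid to 500 ng per well, following the rule of 2.5 µg per million cells. Prepare it with 1 µL P3000 in 250 µL Opti-MEM, add 3.75 µL Lipofectamine 3000 diluted in 250 µL, and incubate for 10 minutes. Dose with 5 µM MRT67307 as the complexes are about to go on.

**At four hours,** rinse and supply fresh medium with fresh 5 µM inhibitor. Stopping treatment here is ineffective.

**At 24 hours,** wash away the drug, then collect at 48 hours.

Use the six wells for 0, 2, and 5 µM at 500 and 1,000 ng. Adopt the gentlest condition that expresses adequately, then confirm that HA-SMAD1 responds normally to BMP.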